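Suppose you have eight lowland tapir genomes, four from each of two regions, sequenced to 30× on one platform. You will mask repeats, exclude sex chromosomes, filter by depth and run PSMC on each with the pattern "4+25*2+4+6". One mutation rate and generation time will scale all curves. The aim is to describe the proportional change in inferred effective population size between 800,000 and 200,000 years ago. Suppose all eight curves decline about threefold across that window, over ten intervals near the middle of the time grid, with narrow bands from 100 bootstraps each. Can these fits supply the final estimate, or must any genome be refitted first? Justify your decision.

We start with what PSMC sees: the density of heterozygous sites along a genome, from which it infers coalescence rates through time. Missed heterozygotes or collapsed repeats could distort those rates, and a shared error would survive bootstrapping. But at 30×, with repeats masked, depth filtered and sex chromosomes removed, we have little reason to expect calling errors large enough to manufacture a threefold decline.

Next we look at the time pattern. Its first parameter forces four atomic intervals to share one size, which can produce a spurious peak and collapse at the recent end of the curve. Splitting that block would matter if we were interpreting recent history. Our window, however, spans ten intervals near the middle, well away from both that block and the sparsely informed oldest ones. A decline resolved over that many intervals, in eight separate fits with narrow bands, is also unlikely to be an unstable optimisation.

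Could population structure give us the same curves? Yes, changing migration alters coalescence rates without any change in the number of tapirs, and agreement between regions does not exclude it, since they probably share their ancestry at this depth. But our stated target is inferred effective size, which includes such effects, and refitting would not separate them.

That leaves scaling. The mutation rate multiplies both sizes by the same factor, which cancels in their ratio. Together with generation time it also determines which stretch of the curve we call 800,000 to 200,000 years ago, so the estimate is conditional on those values, as any dated PSMC result is. They are applied after fitting, so another fit would gain us nothing.

The risk that refitting would materially change this result is small, and no genome needs it. We can use the existing fits and report an approximately threefold decline in inferred effective population size under the stated scaling.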